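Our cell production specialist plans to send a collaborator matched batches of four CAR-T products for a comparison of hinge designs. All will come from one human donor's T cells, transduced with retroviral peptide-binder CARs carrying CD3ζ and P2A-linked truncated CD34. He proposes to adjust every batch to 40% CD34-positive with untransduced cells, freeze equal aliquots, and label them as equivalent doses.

Most people would start by equalizing CD34, but that matches only transduction. In these cells, one CD8-hinge peptide CAR is poorly expressed despite good staining for its linked CD34. A collaborator receiving such a batch would blame the hinge.

Before adjusting anything, he should blot all four products for CD3ζ at equal protein and similar marker-positive fractions, including untransduced cells. Comparable CAR bands, above endogenous CD3ζ, justify matching on CD34. If any product contains little CAR, he should remake the comparison set without the cassette and ship that set.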